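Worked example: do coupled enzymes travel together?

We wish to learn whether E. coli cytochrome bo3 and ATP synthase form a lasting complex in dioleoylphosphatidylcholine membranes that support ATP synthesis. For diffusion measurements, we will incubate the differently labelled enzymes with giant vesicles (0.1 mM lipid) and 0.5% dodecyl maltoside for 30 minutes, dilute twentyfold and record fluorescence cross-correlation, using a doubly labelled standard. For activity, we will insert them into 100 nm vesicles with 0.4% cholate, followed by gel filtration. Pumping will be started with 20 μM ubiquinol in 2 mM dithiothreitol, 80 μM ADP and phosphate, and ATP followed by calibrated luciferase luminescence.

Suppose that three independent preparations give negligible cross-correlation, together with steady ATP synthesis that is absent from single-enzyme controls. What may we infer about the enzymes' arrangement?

The tempting inference is that the enzymes cooperate without travelling together. That requires the diffusion measurement to be made in a bilayer comparable to the one making ATP, so the fate of each set of vesicles needs checking.

Dodecyl maltoside at 0.5% is about 10 mM, against a critical micelle concentration of roughly 0.17 mM. With only 0.1 mM lipid, there are about a hundred detergent molecules per lipid, whereas a few suffice to dissolve a bilayer. Although this detergent acts relatively slowly, giant vesicles are very unlikely to survive 30 minutes at such an excess. The damage therefore goes well beyond proton leakage. Twentyfold dilution leaves about 0.5 mM detergent, still above the critical concentration, with just 5 μM lipid, so membranes will not re-form.

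The labelled enzymes would consequently be diffusing in mixed micelles, where contacts that depend on lipid or on confinement in a membrane could easily be lost. Negligible cross-correlation is expected there whether or not they associate in a bilayer. The doubly labelled standard would still work, since it only shows that the instrument detects joint movement.

The activity preparation is different. Cholate at 0.4% is near its much higher critical concentration and is readily removed by gel filtration, leaving sealed proteoliposomes. Steady synthesis requiring both enzymes indicates that some vesicles contain both in a productive orientation, but does not reveal whether they touch.

The results would thus establish functional coupling in the small vesicles while leaving the existence of a lasting membrane complex undecided. The diffusion experiment needs intact giant vesicles, made for example by fusing in the active proteoliposomes or by using subsolubilising detergent and then removing it. Imaging should confirm that both labels lie in the membrane, and cross-correlation should be recorded there, ideally under conditions shown to support ATP synthesis.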